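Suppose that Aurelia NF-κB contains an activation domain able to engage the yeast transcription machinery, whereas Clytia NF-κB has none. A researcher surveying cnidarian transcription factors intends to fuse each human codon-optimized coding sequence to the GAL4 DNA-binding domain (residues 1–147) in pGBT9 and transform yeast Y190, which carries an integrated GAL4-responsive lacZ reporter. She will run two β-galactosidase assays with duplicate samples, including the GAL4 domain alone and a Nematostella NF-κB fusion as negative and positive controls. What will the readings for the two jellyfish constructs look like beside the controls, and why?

The GAL4 domain supplies DNA binding and nuclear targeting to every construct, so lacZ output depends mainly on whether the attached protein can recruit the yeast transcription machinery. Differences in κB-site preference do not matter, and the strain, promoter and reporter are shared with the controls.

Protein abundance is one difference that does not automatically cancel. Human codon optimization is not ideal for yeast, pGBT9 expresses weakly, and each fusion has its own stability, so a working Nematostella control does not prove that either jellyfish protein is intact. However, reversing the expected pattern would require the Aurelia fusion to be almost absent or to lose its activation domain. Only a few GAL4 sites need occupying, β-galactosidase accumulates and amplifies the signal, and human coding sequences routinely work in this system. Expression differences are therefore much more likely to alter the size of the signal than to erase it. Poor expression of Clytia would leave its predicted reading unchanged, although an anti-GAL4 blot, if sensitive enough, would help support that negative result.

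The fusions could also slow growth to different degrees, so equal culture volumes need not contain equal numbers of cells. Normalizing to cell density and reaction time removes most of this difference, and the remainder should be small beside the response to a functional activator.

The Aurelia fusion should give β-galactosidase activity clearly above GAL4 alone, as should the Nematostella positive control, because both bring an activation domain to the promoter. Which of those two is stronger cannot be predicted from the information given. The Clytia fusion should read at or near the low GAL4-only background, because occupying the promoter without an activation domain produces little transcription. That would show a lack of intrinsic activation in yeast, while leaving open activation through partner proteins in the jellyfish.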